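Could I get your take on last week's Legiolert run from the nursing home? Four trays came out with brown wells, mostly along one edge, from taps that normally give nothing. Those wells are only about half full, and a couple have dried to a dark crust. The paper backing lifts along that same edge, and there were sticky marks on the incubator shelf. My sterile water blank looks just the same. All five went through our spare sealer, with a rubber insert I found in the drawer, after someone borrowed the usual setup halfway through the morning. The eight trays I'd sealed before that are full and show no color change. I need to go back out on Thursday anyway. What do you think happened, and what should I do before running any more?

Those five trays almost certainly sealed badly, leaked and dried out. Concentrated medium can turn brown without any growth, and your matching blank, lifting backing and sticky shelf all fit. Record the four samples as invalid and recollect them on Thursday. The eight intact trays can stand as negatives if they had the full incubation and your QC rules allow it without a valid blank.

My first suspect is the insert. Legiolert trays need their own 96-well insert, and one made for other Quanti-Trays, or a warped one, won't press the backing on evenly. Next is the spare sealer, which may have been cold, have a worn or dirty roller, or be the wrong model. Legiolert calls for the Sealer PLUS.

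Before running more:

1. Bag and autoclave the leaking trays, then disinfect the shelf and insert and clean the sealer as its manual directs, since the leaked sample could contain Legionella.
2. Check the spare's model and compare the drawer insert with your usual one. That may settle it immediately.
3. If both look right, seal trays containing 100 mL of dyed water using each insert in each fully warmed sealer. Invert them over paper towel, press gently and inspect the edges. If leaks follow the insert, replace it. If they follow the sealer, have it serviced.
4. If nothing leaks, weigh the trays, incubate them for a few days and reweigh to catch slow losses. If the usual setup also fails, check incubator humidity and try another tray lot.

For Thursday, reserve the usual sealer and insert, collect in thiosulfate bottles, and include a fresh blank and positive control. Incubate at 39 °C with humidity for seven days, checking fill levels the next morning so a leak doesn't cost another week. Tell the nursing home those four taps are still awaiting valid results, and resample sooner if any resident has suspected Legionnaires' disease.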